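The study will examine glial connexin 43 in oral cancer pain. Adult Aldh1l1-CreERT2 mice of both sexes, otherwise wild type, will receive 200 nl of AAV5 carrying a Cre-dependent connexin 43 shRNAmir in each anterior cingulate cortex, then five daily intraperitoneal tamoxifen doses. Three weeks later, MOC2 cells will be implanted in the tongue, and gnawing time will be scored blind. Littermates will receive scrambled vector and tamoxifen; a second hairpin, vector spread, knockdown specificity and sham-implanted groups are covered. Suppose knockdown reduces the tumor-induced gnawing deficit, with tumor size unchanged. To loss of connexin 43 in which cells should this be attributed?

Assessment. Attribution depends on where three things coincide: the vector, active Cre and connexin 43 expression. Aldh1l1-CreERT2 is active in astrocytes throughout the brain and spinal cord, and systemic tamoxifen can also activate it in some peripheral cells. Reduced connexin 43 in medullary astrocytes or trigeminal satellite glia could plausibly produce the same improvement in gnawing. However, these mice carry no floxed connexin allele, so Cre alone removes nothing. Knockdown requires the hairpin, which is delivered to the cingulate cortex.

Escape of vector could weaken that restriction. A 200 nl injection should remain largely local, with no efficient route to the trigeminal ganglion or tongue. Any axonal transport of AAV5 would chiefly deliver it to projecting neurons, which lack the driver. Spillover into neighbouring cortex, or into connexin-rich meninges along the needle track, is more realistic, but falls within the planned assessment of spread and specificity.

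Cingulate neurons are another candidate, since AAV5 can enter them and Cre-dependent constructs sometimes leak. Mature cortical neurons express little or no connexin 43, however, leaving essentially no intended target to lose. An off-target effect in those cells would be unlikely to recur with a second hairpin. Microglia and oligodendrocytes are similarly poor candidates, being largely outside the driver's adult expression pattern and minor sources of this connexin.

Better gnawing could also arise without any change specific to the cancer, through altered motivation, motor activity or the effects of treatment itself. Sham-implanted groups address a general performance change, while scrambled-vector littermates share the surgery, viral exposure and tamoxifen. Unchanged tumor size argues against simple relief of mechanical obstruction.

The effect should therefore be attributed, with high confidence, to loss of connexin 43 in transduced astrocytes of the anterior cingulate cortex. Neighbouring neurons may carry the consequences downstream, but the initiating loss is astrocytic and local. The design supports that reading as it stands, and no additional control is needed.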